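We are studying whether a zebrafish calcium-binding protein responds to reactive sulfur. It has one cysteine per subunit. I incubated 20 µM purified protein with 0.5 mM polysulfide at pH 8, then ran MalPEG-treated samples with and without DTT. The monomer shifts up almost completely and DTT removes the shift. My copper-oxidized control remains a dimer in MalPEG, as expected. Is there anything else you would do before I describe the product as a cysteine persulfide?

Yes, find out how the polysulfide product runs when you leave the label out. Your result supports added sulfur, but the protein could have been wholly crosslinked until MalPEG went in. Bridges formed by polysulfide can open during labeling and leave monomers with reducible PEG adducts. Copper gives false reassurance because ordinary disulfides survive that step.

1. Repeat the incubation and reserve one third with no additions.
2. Label the rest with 1–5 mM MalPEG, then give half of it excess DTT.
3. Load all three on one non-reducing SDS gel without boiling.
4. Measure dimer (D) and monomer (M) in the reserved sample. D/(D + M) estimates the share that was crosslinked.

A value near zero supports a persulfide or a longer sulfur chain. A strong dimer that turns into shifted monomer points to a labile bridge. For mass confirmation, a persulfide trapped with iodoacetamide adds 89 Da, but scan the dimer range too.

This behavior is documented only qualitatively and its mechanism is inferred, so let your own lanes decide whether it affects the zebrafish protein.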